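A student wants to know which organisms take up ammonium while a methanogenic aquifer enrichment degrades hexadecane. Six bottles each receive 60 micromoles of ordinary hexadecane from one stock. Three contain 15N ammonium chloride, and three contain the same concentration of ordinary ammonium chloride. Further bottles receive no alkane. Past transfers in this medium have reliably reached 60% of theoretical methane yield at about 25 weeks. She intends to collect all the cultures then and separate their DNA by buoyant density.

**Question 1. Can she rely on past transfers to set one collection date?**

Yes. Such records can mislead when some bottles are fed a uniformly 13C-labelled long-chain alkane, because methanogenic cultures may use that substrate many weeks later than its ordinary form. Bottles of equal age then differ in growth stage and have to be paired by how much alkane they have converted. Here, however, the label is in the ammonium. Every fed bottle grows on the same ordinary hexadecane that the records describe, so that reason for separate dates is absent. She should harvest at week 25 and retain her triplicates.

**Question 2. What should she do, from inoculation to fractionation?**

She should start all bottles from one mixed inoculum and incubate them together. At week 25, she measures methane in each and subtracts the mean of the bottles without alkane. Theoretical yield is 12.25 × 60 = 735 micromoles, so she expects a net amount near 440 micromoles. This routine reading confirms that each culture was active.

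She then pellets the cells from all six fed bottles on that day and extracts each pellet separately. She loads equal amounts of DNA into caesium chloride gradients, centrifuges them under the same conditions, and collects narrow fractions. Finally, she measures each fraction's density and quantifies its taxa by sequencing and quantitative PCR.

**Question 3. How does she decide which organisms took up the nitrogen?**

For each taxon in each bottle, she calculates mean DNA density, weighted by that taxon's copy number in each fraction. She subtracts the control average from the 15N average and judges the shift against variation among replicates. Nitrogen labelling shifts DNA less than half as far as full carbon labelling, which makes replication especially valuable. A consistent increase indicates assimilation of nitrogen that came from ammonium, although it does not establish that the organism attacks hexadecane itself.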